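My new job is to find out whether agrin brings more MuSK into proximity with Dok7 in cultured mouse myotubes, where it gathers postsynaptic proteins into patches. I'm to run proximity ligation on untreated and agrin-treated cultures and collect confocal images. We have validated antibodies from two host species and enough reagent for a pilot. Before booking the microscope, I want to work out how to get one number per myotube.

My instinct is to count dots, but these proteins gather in patches, and any signals too close to resolve count as one. With endogenous STIM1 and Orai1 in cultured cells, store depletion can enlarge spots without a detectable gain in number. That flat count has thin support, and counts can also rise, with unexplained differences between labs. For my myotubes it is only a risk, and I can't assume area will be better either. The pilot has to tell me.

First, I'll process untreated, agrin-treated and single-antibody cultures side by side, aiming for three independent preparations. Amplification time will be identical throughout, and I'll set the microscope so that the brightest patches stay unsaturated.

Next, I'll outline the myotubes and run particle analysis in Fiji. I'll begin with one threshold per experiment, no watershed and no tight size or shape filters, since those could chop up or reject large spots. These starting settings haven't been validated, so I'll nudge the threshold both ways and see whether the conclusion holds.

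The step that matters most is saving count, area and intensity for every myotube, which costs only analysis time. Mean spot area is total spot area divided by spot number. I'll read it as a relative index of proximity, because it can't tell me how many complexes there are.

Then I'll ask which measure separates treated from untreated cultures most reproducibly. If possible, I'll stain acetylcholine receptor clusters in sister wells to confirm that the agrin worked. Should none of my measures move, I'll check the agrin, antibodies and saturation before calling the association unchanged.

If count performs best, I'll use count, and if area or intensity beats it, I'll use that. In a tie I'll simply pick one. I'll write the choice down before the main experiment and report all three.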